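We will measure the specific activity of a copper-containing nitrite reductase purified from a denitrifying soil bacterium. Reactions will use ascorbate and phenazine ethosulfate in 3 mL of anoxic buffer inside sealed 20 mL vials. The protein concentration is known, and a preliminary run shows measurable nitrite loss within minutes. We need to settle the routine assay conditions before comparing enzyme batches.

Agitation will be tested before it becomes routine. It is tempting to assume that shaking helps by carrying NO out of solution, but in anammox extracts it has been seen to lower activity even though extra headspace raises it. That evidence is limited and unexplained, and it may not apply here. Our enzyme is different, our liquid deeper and our reaction faster, so mixing could be useful.

We will prepare static and shaken replicates from one enzyme dilution, keeping liquid volume, headspace, temperature and darkness identical. Each condition will have its own enzyme-free blanks. We will fit the linear portion of nitrite loss, subtract the matching blank, and divide the rate in µM/s by protein in mg/mL to obtain nkat/mg. If depletion is too fast to resolve, we will dilute the enzyme further.

Shaking will be adopted, at a recorded speed, only if it raises the corrected rate beyond replicate scatter. Otherwise the vials will stand. Headspace will be assessed separately, and all batches will then be assayed under the same conditions.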